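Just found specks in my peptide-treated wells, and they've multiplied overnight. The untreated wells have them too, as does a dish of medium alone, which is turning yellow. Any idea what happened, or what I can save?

This is almost certainly microbial contamination, probably bacteria given the rapid yellowing. The cell-free dish points to your medium, a supplement or handling, rather than the peptide.

1. Check at 400× if you want confirmation. Bacteria are tiny rods or dots, while yeast are larger budding ovals.
2. Bleach and discard the cultures, medium and opened supplements. Antibiotics won't rescue the results.
3. Clean the hood, incubator, water tray and bath.
4. Restart from frozen cells with fresh reagents, incubating some medium alone for three days. If it turns again, test each component separately.

You can keep unopened reagents, peptide powder and earlier frozen cells. Quarantine other cultures fed from that bottle, and replace the peptide solution if a used tip could have touched it.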